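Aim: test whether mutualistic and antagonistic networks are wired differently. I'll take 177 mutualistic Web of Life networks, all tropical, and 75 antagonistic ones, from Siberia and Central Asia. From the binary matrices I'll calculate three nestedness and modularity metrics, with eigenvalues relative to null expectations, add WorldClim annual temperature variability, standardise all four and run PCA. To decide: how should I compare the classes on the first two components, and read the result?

The obvious approach is to compare class centroids on PC1 and PC2 and read separation as different wiring. However, one of the four inputs describes climate. Annual temperature variability is low in the tropics and very high in Siberia and Central Asia, so it practically labels the classes. Standardising preserves that split, and with a quarter of the total variance, temperature will very probably load heavily on one of the first two components. The classes would then separate even if their wiring were identical.

I should therefore run the PCA on the three structural metrics alone, and compare classes by PERMANOVA, checking dispersion and permuting whole source studies where they contribute several networks. Regressing out temperature won't rescue the design, because with no climatic overlap it would also remove most of any class effect.

Separation in the four-variable PCA says nothing reliable about wiring. Separation on structure alone would show that these two collections differ, but attributing that to interaction type rather than region requires both classes sampled in shared climates.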